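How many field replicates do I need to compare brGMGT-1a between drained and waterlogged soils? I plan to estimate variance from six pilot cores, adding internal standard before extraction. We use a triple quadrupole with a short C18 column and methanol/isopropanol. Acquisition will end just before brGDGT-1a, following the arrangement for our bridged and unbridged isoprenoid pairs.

Most people would ask about uneven extraction losses, but your internal standard is there to track those. I would ask about the timing, which you have inherited from a different kind of molecule. Inherited rules predict the behaviour of their original subjects. It is why a gene-delivery dose established on ordinary cells can fall far short in cells lacking the preferred entry receptor.

Your original subjects are isoprenoids, and your branched target may arrive after acquisition stops. The pilot would then estimate the variance of background noise, and any replicate number calculated from it would be meaningless.

On a long C18 gradient, brGMGT-1a appears after brGDGT-1a, split into peaks about 0.4 and 0.7 minutes later. Nobody knows why it departs from the isoprenoid order. I suspect that your short column keeps it late too, perhaps with the peaks merged, but that needs checking.

Run a characterised brGMGT-containing extract unscheduled, following m/z 1020.0 and 1022.0. Collect product-ion spectra for each candidate, since isomeric brGDGT-1b readily loses a whole alkyl chain and the bridged compound resists this. Cross-check in normal phase, set the window around all confirmed peaks, and calculate replication from their summed, normalised areas.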